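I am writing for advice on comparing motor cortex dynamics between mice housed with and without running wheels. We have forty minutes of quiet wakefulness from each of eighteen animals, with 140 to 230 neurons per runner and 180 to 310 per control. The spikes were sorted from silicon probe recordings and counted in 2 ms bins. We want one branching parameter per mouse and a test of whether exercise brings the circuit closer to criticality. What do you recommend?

Use all your sorted neurons and run ordinary multistep regression. Unequal counts are a concern when spikes from a fixed subset of cells are summed into slow frames, as in calcium imaging, where small samples can give a falsely low m. Your neurons are fixed, but your bins last only 2 ms, so the slow summation is missing.

For each mouse, add the spikes in each bin to obtain A(t). Regress A(t+k) on A(t) and fit the slopes to r_k = b·m^k. Use the same lags for everyone, covering several autocorrelation times, where τ = −2 ms/ln(m). Screen for nonstationarity as usual by comparing that fit with an offset exponential and a straight line, and confirm that shuffling time brings the slopes to about zero. Then compare the groups with each mouse as one observation.

Direct evidence for millisecond bins is limited, and you can confirm that m stays flat by refitting a few smaller subsets. Nothing in your description calls for discarding neurons or animals to equalize counts.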